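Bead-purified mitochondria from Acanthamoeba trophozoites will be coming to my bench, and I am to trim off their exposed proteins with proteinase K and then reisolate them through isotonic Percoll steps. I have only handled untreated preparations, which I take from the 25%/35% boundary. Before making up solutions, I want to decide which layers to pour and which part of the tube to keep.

It is tempting to think that trimmed mitochondria will float higher. Banding depends on mass per volume, though, and even a small density change can carry a band across a whole step. After brief proteinase K treatment, these bead-purified mitochondria move down to 35%/50%. Drawing from my usual boundary, or above it, would miss the main band.

The gradient therefore needs a dense floor. From the bottom up, I will pour 2 mL of 50%, 2 mL of 35% and 4 mL of 25% Percoll, keeping sucrose at 0.28 M throughout. Once the digestion is stopped and the organelles are washed, I will spin them at about 42,000 g for 60 minutes at 4 °C in a swinging-bucket rotor.

I must not mistake a low band for wreckage. Position cannot settle integrity, and the shifted mitochondria show two intact-looking membranes in the electron microscope. I will inspect the undisturbed tube first and keep about 2 mL containing the main band, expecting it on top of the 50% layer.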